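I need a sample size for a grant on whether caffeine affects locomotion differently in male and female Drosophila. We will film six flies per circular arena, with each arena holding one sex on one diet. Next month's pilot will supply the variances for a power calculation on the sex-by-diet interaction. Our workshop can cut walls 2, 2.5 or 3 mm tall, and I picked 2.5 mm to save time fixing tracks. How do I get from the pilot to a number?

Choose the 3 mm walls for both the pilot and the main experiment. A lid low enough to discourage overlaps can change locomotion, and more so in females, probably because they are bigger. If confinement also alters the caffeine response, it enters your interaction, and more replicates will not remove it. There is no assurance that 2.5 mm is safe.

You can skip most track fixing anyway. Average each metric over the six flies, since swapped identities mostly redistribute movement within that average. Correct a few pilot videos and compare their means before and after.

Define edge and centre outcomes now, placing the boundary where the wall's occupancy peak ends. A whole-arena mean can miss an effect confined to the centre.

Next, estimate the between-video standard deviation in each of your four groups. Simulate experiments containing the smallest interaction you care about, and increase videos per group until you reach your target power.

The basis for 3 mm is narrow, so if your flies are unusually large, include a taller arena in the pilot and see whether either sex shifts.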